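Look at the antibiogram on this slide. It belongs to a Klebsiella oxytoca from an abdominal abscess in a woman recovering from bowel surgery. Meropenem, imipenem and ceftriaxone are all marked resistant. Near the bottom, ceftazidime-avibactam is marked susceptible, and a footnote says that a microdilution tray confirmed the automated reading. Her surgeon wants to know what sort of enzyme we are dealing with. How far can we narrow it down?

The textbook move is to cross off class B because avibactam does not block it, and that move misses real producers. Class B enzymes run on zinc. Our media apparently contain too little for certain strains to display resistance, so the machine and the tray can mislead together.

KPC, an OXA-48-like enzyme, or ESBL or AmpC with porin loss is still the better bet. But susceptible carriers are rare in one collection and fairly common in another. Whichever species you face, order lateral flow testing or PCR for NDM, VIM and IMP before the first dose. If one is detected, tell the surgeon not to rely on that susceptible reading.

Would zinc then be the culprit? You don't know yet, because PCR also detects broken genes. See whether the isolate inactivates a meropenem disk, and whether 5 mM EDTA rescues at least 5 mm of its zone on an E. coli lawn. A second, serine carbapenemase can prevent that rescue. Only once you have shown activity should you compare MICs with and without added zinc, and only as an investigation, since the supporting data are sparse.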